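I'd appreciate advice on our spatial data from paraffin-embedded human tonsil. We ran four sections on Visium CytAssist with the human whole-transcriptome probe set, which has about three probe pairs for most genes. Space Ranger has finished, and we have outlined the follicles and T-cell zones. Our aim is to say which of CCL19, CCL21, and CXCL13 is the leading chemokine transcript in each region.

Most analyses would compare normalized gene totals, but those reflect how many probes work as well as how much RNA is present. Your assay sums ligated probe pairs as Flex does, where one pair can outyield another for the same gene over a hundredfold. A chemokine carried by a single pair could therefore lose the comparison unfairly. The extent of this in your sections needs checking directly.

Use the raw probe-level matrix, keeping spots under tissue. Pool the sections, calculate each probe's mean with zeros included, and plot the means side by side for each chemokine. This is the most informative step.

If they are uneven, divide each by its gene's highest mean and reject probes below 0.2, also trying 0.1 and 0.3. With one probe list for all sections, average the accepted probes within each spot and then normalize. Map the probes individually to confirm that the strongest follows the expected anatomy and that rejected ones mark no small niche.

Present these results beside the standard totals. Averaging remains an unvalidated adjustment, so be cautious about naming a leading chemokine when the two disagree.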